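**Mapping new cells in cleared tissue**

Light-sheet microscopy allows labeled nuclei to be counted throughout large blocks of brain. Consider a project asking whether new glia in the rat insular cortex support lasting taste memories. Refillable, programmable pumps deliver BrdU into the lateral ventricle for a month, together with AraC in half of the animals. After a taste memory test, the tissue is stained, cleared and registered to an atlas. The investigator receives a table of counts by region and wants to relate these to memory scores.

A quick reading would mistake a dark insular cortex for one that makes no new cells, and intact memory for proof that such cells are dispensable. Both impressions could result from the delivery route. Ventricular BrdU and AraC act chiefly on periventricular progenitors, probably because they are cleared before traveling far. A month of pumping does not appear to overcome this, and no microscope can recover a label that never arrived.

Begin by asking where the target's progenitors divide. When the answer is unknown and the target is lateral, assume that ventricular delivery misses them. This is a precaution based on qualitative evidence from regions such as the medial amygdala. No boundary has been established, so each new target needs the following check.

First, move the label to the circulation. Give all animals one intraperitoneal BrdU injection daily for the whole treatment period, leaving only AraC or vehicle in the reservoir. Doses of 50–200 mg/kg are conventional, and the best choice is the smallest that permits reliable counting without slowing growth. Since some divisions fall between injections, even a complete three-dimensional count is a relative measure.

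Second, test the inhibitor before committing to the memory experiment. This step matters most, because restored labeling can make the design look repaired while AraC still does nothing in the cortex. Image both the insula and a positive control, such as the anteroventral periventricular nucleus, and calculate for each:

Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

Third, act on the pattern. Continue if both counts fall, and troubleshoot dose and delivery if neither does. If only the control falls, the pump is functioning but probably misses the insular progenitors. Choose another region or develop a local infusion with its own validation. Unchanged memory becomes informative only once suppression in the insula has been shown.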